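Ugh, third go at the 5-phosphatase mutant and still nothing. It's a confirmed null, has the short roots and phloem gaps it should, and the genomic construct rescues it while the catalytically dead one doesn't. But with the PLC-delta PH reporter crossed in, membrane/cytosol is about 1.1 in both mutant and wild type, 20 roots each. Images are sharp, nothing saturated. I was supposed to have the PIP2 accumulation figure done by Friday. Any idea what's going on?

My best bet is that the reporter is missing the change. Your genetics are convincing, and a ratio of 1.1 means there's barely any membrane binding in either genotype. I'd consider these causes, in order:

- The probe can't see the extra lipid. In Arabidopsis roots, PLC-delta PH can stay cytosolic even through a large PIP2 rise, possibly because endogenous proteins outcompete it or turnover is too fast. Tandem 2xPH or Tubby-C may do better, but validate them against lipid measurements, choosing weak expressers to limit background and lipid sequestration.
- You're measuring the wrong cells. If the enzyme acts in protophloem, the epidermis may be normal. Counterstain with propidium iodide and score developing sieve elements around the gaps, though this probe can stay flat there too.
- The excess is on internal membranes, so look for puncta in your existing images.

I'd skip a fourth go with this reporter. A salt control won't settle it either, since the probe can respond to salt and still miss the pool your enzyme controls.

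Your best chance for Friday is overnight 32P labelling and TLC, if you're set up for it. If not, arrange a collaboration or phosphoinositide mass spectrometry. Compare wild type, mutant and both complementation lines, with at least three pools each, expressing PIP2 as a fraction of total phospholipid and as a ratio to PIP. Use root tips to limit dilution of a phloem effect, and fall back on anti-PIP2 immunostaining if that's flat. Otherwise, present the genetics and call accumulation unresolved.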